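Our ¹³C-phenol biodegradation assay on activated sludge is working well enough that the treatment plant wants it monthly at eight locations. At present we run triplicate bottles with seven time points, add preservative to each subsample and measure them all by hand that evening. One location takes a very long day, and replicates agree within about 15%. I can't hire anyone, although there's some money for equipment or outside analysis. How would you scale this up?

I'd cut the time points and send the preserved samples out. Refit your existing runs using only time zero and two points in the linear phase. If the rates hold within your 15% scatter, keep the triplicates and you have 72 vials a month instead of 168, plus killed and unamended controls.

Run two locations a day on fresh sludge, with staggered starts, a repeating dispenser and vials already labelled and dosed with preservative. Before switching, tell the outside lab your preservative and expected enrichment, and split one run, measuring yours immediately and theirs after the longest likely delay. Any cells surviving the preservative can respire leftover phenol in transit, so if labelled CO₂ rises, filter, chill and retest. Freeze an unpoisoned aliquot at each time point too, so you can check suspect vials and reject those with more labelled carbon than phenol loss explains.

If the plant needs results within days, spend the money on an autosampler instead and measure overnight. Either way, keep one full curve each month, rotating among locations, to catch lags or early plateaus.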